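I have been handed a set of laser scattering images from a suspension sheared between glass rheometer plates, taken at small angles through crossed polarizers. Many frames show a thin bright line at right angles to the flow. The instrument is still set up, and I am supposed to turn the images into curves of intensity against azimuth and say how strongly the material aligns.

Elongated domains could give that line, but so could the glass or optics, even with the polarizers crossed. I need images without a sample, at the same beam position and camera settings. One will not do, because turning the lower plate brings different glass into the beam, so I will record several rotations. If streaks appear, I will clean and remeasure, then exclude any remaining artifact with a fixed mask before calculating the curves. I will call the line structural only if it is absent from every blank, survives cleaning and reloading, and follows deformation reproducibly.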